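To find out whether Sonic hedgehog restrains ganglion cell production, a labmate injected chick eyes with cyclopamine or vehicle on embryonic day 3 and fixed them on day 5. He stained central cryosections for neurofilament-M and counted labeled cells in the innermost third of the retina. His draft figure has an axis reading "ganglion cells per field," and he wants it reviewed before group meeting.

The axis claims more than the stain supports. At this age, neurofilament-M appears transiently in precursors of every neuronal class, so a general shift in neurogenesis could look like altered ganglion cell fate. Keeping to the inner third does not solve this, since amacrine and horizontal precursors move there too. RA4 has the same weakness.

He should restain 10 µm sections from stage-matched embryos, taken at one position 50–600 µm from the optic nerve head, with mouse anti-Islet1 (1:50), rabbit anti-Prox1 (1:5,000) and DAPI. The number to plot is Islet1-positive, Prox1-negative nuclei across the entire retinal wall, scored in thin confocal planes.

If the drug hastens differentiation, cholinergic amacrine cells may appear early and meet that definition. He should therefore drop choline acetyltransferase-positive cells or compare against Brn3a. Because the marker evidence is largely qualitative, he should also confirm in both groups that Islet1 stays separate from AP2α, which labels many other amacrine cells.

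Until then, the axis should read "neuronal precursors and young neurons of mixed type."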